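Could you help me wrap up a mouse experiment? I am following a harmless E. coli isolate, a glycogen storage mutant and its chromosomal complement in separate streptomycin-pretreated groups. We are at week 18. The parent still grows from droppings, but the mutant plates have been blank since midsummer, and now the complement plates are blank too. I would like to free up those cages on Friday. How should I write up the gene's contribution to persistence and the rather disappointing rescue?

Keep those cages, because your complement could still match the parent inside the gut. Droppings measure shedding, and even after months of blank plates, intestinal contents can hold ten to a hundred times the fecal detection limit.

Euthanize all groups together, just after collecting final droppings. From each mouse, take upper small intestine, ileum, cecum and colon contents with clean instruments. Weigh, homogenize, dilute and plate each separately on your selective agar. Base your persistence and rescue claims on CFU/g and positive fractions per segment. The supporting evidence is narrow, so let those plates decide.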